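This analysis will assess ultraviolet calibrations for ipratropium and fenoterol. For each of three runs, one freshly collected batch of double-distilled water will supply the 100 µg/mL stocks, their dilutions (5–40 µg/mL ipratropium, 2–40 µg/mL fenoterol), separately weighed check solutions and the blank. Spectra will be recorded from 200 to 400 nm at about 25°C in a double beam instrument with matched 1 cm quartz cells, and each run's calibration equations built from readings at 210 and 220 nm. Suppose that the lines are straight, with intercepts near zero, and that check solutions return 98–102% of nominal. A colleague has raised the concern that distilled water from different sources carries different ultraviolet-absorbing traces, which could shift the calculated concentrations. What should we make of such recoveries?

I start with what the instrument measures, which is the difference in absorbance between the sample and reference cells. At 210 and 220 nm, trace organics and ions such as nitrate do absorb, so the colleague's mechanism is real. To shift a result, though, those traces must differ between the solutions being compared. Here one batch supplies the stocks, dilutions, checks and blank within each run, so its absorbance is subtracted. A different batch in the next run gets its own blank and calibration.

How much mismatch would matter? For an illustrative reading of 0.3, a 2% error needs about 0.006 absorbance units. Waters from different sources could plausibly differ by that much, but portions of one fresh batch in matched cells should differ far less. Even a shared background could hurt if it absorbed enough light for stray light to bend the response, but double-distilled water over 1 cm is nowhere near that opaque, and the lines are straight.

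I also ask what I would see if the drugs were not producing the signal. Water read against the same water would give essentially zero at every nominal concentration. It could not generate a line rising with the amount of drug, or return the right values for separately weighed checks. A constant mismatch between blank and standards would appear as an intercept, and the intercepts are near zero.

I would take the 98–102% recoveries at face value, as evidence that the calibrations measure these drugs in water to about 2% at the levels checked. Differences between water sources do not undermine them. That concern would apply only if later samples were prepared in different water from their blank, so I would keep the present practice of using one batch per run.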